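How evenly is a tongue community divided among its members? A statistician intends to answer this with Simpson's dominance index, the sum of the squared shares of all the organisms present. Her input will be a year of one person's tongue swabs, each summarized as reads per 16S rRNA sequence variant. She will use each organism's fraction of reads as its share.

Expected reads scale with cell abundance times gene copies, so variants sharing a genome keep a fixed ratio. Separate organisms with proportional abundances do too, and on human tongues some variants from different families move nearly in lockstep. Wrongly merging shares p and q inflates the index by (p + q)² − p² − q² = 2pq.

Correlation can therefore only suggest pairs to search against whole genomes. Separate clearly different taxa. Merge provisionally if one genome holds both and read ratios match its copy ratio. Leave similar pairs without a shared genome unresolved, and calculate dominance both ways.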